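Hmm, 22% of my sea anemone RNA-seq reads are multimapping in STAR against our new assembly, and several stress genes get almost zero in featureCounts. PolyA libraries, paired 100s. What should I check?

Check for uncollapsed haplotypes first. Anemones are often highly heterozygous, so both alleles can end up assembled separately. featureCounts discards multimappers by default, which would explain both symptoms. Real duplicates come next, especially for HSP70 and small heat shock genes, followed by residual rRNA and faulty gene models.

The quickest test is to rerun featureCounts with -M --fraction, keeping -p --countReadPairs. If the stress genes recover, multimapping is hiding them. Then run BUSCO and look at genomic read depth over those loci. Duplication above roughly 5 to 10%, with copies at half depth on separate contigs, points to haplotigs, so run purge_dups, update the annotation and remap. Copies at full depth are probably real and should stay.

For real duplicates, or if you can't change the assembly, quantify with Salmon using genome decoys and sum near-identical copies into one group with tximport. Your reads may not distinguish them individually.

If the genes stay near zero, view them in IGV. Reads present but uncounted suggest wrong exons, overlapping models or the wrong -s setting. If there are no reads, check STAR's "too many loci" figure and raise --outFilterMultimapNmax from 10 to 50 before concluding that they simply weren't induced.

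Also see whether the multimappers pile up on rDNA, which barrnap can locate. That only costs you depth, and those reads can be filtered out.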